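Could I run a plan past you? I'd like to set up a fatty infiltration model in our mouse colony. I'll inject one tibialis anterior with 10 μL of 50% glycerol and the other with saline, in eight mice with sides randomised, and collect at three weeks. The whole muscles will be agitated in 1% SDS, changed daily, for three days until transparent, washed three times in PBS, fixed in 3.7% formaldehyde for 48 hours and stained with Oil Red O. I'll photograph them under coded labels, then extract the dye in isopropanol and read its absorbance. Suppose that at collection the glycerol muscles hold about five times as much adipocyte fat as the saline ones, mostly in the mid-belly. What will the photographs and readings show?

The first concern is that three days in SDS before fixation might remove or move the fat. Such a loss would not necessarily cancel between legs, since regenerated muscle differs from saline-injected muscle in its matrix and fat distribution. However, SDS dissolves membranes and muscle proteins much more readily than it carries away large triglyceride droplets. Those droplets have little surface for their volume and remain caged in the collagen network of an uncut muscle. Erasing a fivefold difference would require preferential loss of about four fifths of the glycerol muscle's fat. Losing some superficial droplets is plausible, but loss or migration on that scale is not.

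The second concern is that absorbance includes dye retained by matrix, trapped staining solution and any adherent surface fat. Even an identical background in both legs does not cancel in a ratio. As a rough illustration, background equal to half the saline fat signal would turn five to one into 5.5 to 1.5, or about 3.7 to one. Extra collagen in injured muscle could offset this slightly, but collagen holds Oil Red O poorly. Clearing also removes the fibres and most of their small lipid droplets, which would otherwise be an important competing signal. With ordinary trimming and rinsing, background should affect the exact ratio without obscuring the difference.

The photographs should show translucent muscles with conspicuous clusters and strings of red adipocytes, concentrated in the mid-belly on the glycerol side and running along the former fibre direction. Saline muscles should show sparse red cells, often near vessels and connective tissue. The extracts should agree, with glycerol muscles reading several times higher, near fivefold or somewhat below it, provided absorbance is within the linear range. The plan should faithfully show both the increase in fat and its location.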